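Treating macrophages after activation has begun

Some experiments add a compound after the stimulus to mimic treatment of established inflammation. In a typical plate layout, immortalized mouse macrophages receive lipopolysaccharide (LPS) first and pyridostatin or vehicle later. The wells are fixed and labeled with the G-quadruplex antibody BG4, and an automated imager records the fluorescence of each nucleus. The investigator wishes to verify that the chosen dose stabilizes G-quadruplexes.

Verification belongs in wells that are never activated. Prior exposure to LPS, like simultaneous exposure, can prevent pyridostatin from brightening the nuclei. An unchanged signal is poor evidence of inactivity, since the two agents added together can give baseline staining alongside profound cytokine inhibition.

Reserve two sets of LPS-free wells on each plate. One receives pyridostatin at the experimental dose for the experimental exposure time, and the other receives vehicle. For each of three independently prepared plates, compute:

Fold change = mean nuclear BG4 with ligand alone / mean nuclear BG4 with vehicle alone

Values consistently greater than one support stabilization. The activated wells should be interpreted only beside this result.

Where the work requires elevated signal in LPS-exposed cells, reverse the order. Apply pyridostatin for four hours before LPS, include a matched vehicle pretreatment, and measure cytokines on the new schedule. An increase established first can persist, although the experiment then models prevention. These order effects have not been established across cell lines, so confirm them with a pilot plate.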